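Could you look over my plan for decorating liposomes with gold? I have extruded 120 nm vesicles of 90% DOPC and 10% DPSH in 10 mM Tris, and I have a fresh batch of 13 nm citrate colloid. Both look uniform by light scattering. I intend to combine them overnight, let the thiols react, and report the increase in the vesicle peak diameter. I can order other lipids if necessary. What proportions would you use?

You could easily report a coating that is not there, because unbound gold can shift the fitted vesicle peak upward. Your gold will probably stay unbound, too. The phosphate on DPSH gives your vesicles the same negative charge as the colloid, and dilute Tris screens too little for the thiols to make contact.

Fix the charge before adjusting proportions. Measure zeta potential in your buffer and, if it is negative, switch to DOPC:DOTAP:DPSH at 65:25:10 by mass, which should approach +40 mV. Start with 100 µL of extruded vesicles (3 mg/mL) added to 220 µL of stirring colloid (about 1 mM gold atoms). Allow two hours at room temperature, then try other ratios, stopping short of aggregation.

Run each component alone as a reference. Convincing attachment combines a Z-average about 15–45 nm higher, a single population, polydispersity no greater than about 0.2, a less positive zeta potential and a plasmon red shift near 10 nm after subtracting the liposome spectrum. DOTAP also holds gold unaided, so test vesicles without DPSH before calling the link covalent.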